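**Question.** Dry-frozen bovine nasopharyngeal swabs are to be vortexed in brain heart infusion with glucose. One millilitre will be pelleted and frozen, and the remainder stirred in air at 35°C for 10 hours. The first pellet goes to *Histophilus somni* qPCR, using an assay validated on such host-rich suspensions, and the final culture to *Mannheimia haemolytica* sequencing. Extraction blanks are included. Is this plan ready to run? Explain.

**Model answer.** Interference from cattle DNA is the natural worry, but the assay is validated for this material.

The plan seems to put a fast and a slow organism on one timetable, an arrangement in which delay can pass for absence. For that to happen, the slow organism's score must depend on how far it gets before time is up. This applies when *H. somni* is measured after enrichment. It can increase without added CO₂ or special supplements, but peaks at around 14 hours, so its harvest should follow its own curve in known positives.

Here its pellet is removed before incubation. No growth is required of it, and there is no deadline to miss. Only *M. haemolytica* needs to multiply, and it plateaus by about 8 hours. Run the plan as written.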